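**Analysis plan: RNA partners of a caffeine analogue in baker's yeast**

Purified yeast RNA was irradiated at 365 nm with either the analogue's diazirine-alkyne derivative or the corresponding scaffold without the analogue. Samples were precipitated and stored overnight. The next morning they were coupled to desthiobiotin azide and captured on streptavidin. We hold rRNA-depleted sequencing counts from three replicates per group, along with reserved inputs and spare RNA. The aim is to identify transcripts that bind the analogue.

**Design assessment.** Desthiobiotin can obscure targets when it is part of the probe during UV exposure, since incidental binding by the tag or linker is then preserved covalently. Here it was introduced the day after irradiation. That source of background is absent, so we will analyse the existing libraries conventionally, with no probe redesign or tag correction.

**Primary comparison.** We will inspect mapping rates and replicate agreement, filter sparsely covered transcripts without reference to group, and normalise the counts. A negative binomial model will compare the analogue probe with the scaffold. Initial hits will require a log₂ fold change greater than 0.5 and a Benjamini–Hochberg adjusted p value under 0.05. These cutoffs are starting points that allow for modest enrichment.

**Validation.** We will repeat capture from spare RNA with and without excess free analogue, measuring candidates and two unrelated transcripts by RT-qPCR relative to input. A confirmed hit must decline under competition while the unrelated transcripts hold steady.

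**Reporting.** Transcripts with too few reads will be listed as unassessed. Conclusions will concern binding in purified RNA.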